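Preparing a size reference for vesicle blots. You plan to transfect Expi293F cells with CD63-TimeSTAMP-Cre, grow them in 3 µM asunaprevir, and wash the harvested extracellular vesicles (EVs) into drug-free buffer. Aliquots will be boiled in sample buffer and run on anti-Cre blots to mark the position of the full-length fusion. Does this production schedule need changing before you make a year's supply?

No change is needed. Trouble with this schedule arises when someone wants soluble Cre inside the vesicles and expects washing to start its release. Asunaprevir blocks the NS3 protease in the linker, and EVs produced with it contain full-length fusion and almost no free Cre after purification. Even three days at 22 or 37 °C releases no more.

Your aliquots are meant to mark the full-length fusion, so Cre that stays attached is exactly what you need. Producing them without the drug would give a mixture of fusion and free Cre, which makes a less clean reference.

Add 3 µM asunaprevir at transfection and maintain it until harvest, for which about 48 hours is a workable starting point. Purify and wash the EVs as planned. Count the particles, then blot a short dilution series to choose a load that gives a sharp, unsaturated band. Boil the stock in sample buffer and freeze it in single-use aliquots at that load.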